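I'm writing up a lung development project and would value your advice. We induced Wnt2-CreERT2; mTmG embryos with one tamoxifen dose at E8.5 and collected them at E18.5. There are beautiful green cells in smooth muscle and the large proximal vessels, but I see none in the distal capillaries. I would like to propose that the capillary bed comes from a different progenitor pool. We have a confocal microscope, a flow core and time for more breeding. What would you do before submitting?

Repeat the trace with R26R-EYFP before proposing another origin. Your bright vessels show that recombined cells are visible, but they do not tell you how many progenitors recombined. With this driver and pulse, the dimmer EYFP reporter can label over ten times as many cells as mTmG, although both sit at Rosa26. These progenitors do produce capillary endothelium, and mTmG can miss it.

1. Cross driver heterozygotes to EYFP/mTmG mice and induce at E8.5. Driver-positive littermates will carry one reporter or the other and share the same tamoxifen exposure.
2. Dissociate lungs and measure reporter-positive cells as a fraction of live cells by flow. Divide the EYFP fraction by the mTmG GFP fraction within each of several litters, as the ratio varies widely.
3. If possible, confirm the difference in embryos bred to carry both reporters. Your core will need spectral cytometry or dedicated filters to separate GFP from YFP.
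4. Amplify the signal in thick sections with anti-GFP. Use single-reporter tissue, because the antibody recognizes both proteins. Search confocal stacks for sparse clusters in endomucin-positive, VWF-negative capillaries.
5. For each reporter, divide labeled capillary cells by all labeled cells. This shows whether the apparent mix of fates changes along with the total.
6. Confirm cell identity with an independent marker such as ERG, check where the driver is expressed at induction, and examine tamoxifen-free controls for leak.

Treat the labeled share of capillaries as a lower bound, with additional sources still possible. The evidence on the size of the reporter gap is limited and its mechanism is unknown, so measure it yourself and never use it to scale up your old counts.

If you must submit first, say that capillary labeling was not detected, but that limited reporter recombination prevents you from excluding a contribution.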